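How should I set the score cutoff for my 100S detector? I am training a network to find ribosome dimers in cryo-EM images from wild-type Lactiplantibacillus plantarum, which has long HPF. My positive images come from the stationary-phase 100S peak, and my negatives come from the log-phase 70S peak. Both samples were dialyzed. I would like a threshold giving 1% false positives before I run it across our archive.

A dialyzed 70S fraction from a long-HPF bacterium can contain many authentic dimers, even in log phase. HPF comes as a pair, and its unoccupied binding domain probably grabs another ribosome after fractionation. Your cutoff would therefore penalize correct detections and miss dimers throughout the archive.

Get negatives from a mutant missing HPF or its C-terminal dimerization domain. Annotate your existing 70S images by hand, relabeling pairs with a reproducible 30S–30S contact as positives. This also tests whether the effect, known from one species, occurs in yours. Then retrain, and set the threshold on held-out mutant images.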